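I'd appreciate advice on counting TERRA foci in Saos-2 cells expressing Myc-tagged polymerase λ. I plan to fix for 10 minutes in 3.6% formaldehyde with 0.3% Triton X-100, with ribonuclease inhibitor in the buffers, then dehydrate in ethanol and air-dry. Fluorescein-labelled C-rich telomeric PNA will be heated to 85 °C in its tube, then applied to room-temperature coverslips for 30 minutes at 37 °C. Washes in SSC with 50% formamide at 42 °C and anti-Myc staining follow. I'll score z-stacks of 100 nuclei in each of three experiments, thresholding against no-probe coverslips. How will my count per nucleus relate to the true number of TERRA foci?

I picture a TERRA molecule as the fixative arrives. Triton opens the membranes while formaldehyde crosslinks, so some free RNA may escape, but chromatin-associated clusters should mostly stay put. Protected from ribonuclease and then dried, they should still be there when the probe arrives.

Could telomeric DNA take up the probe too? It carries the same G-rich repeat, but only the probe experiences 85 °C. A small drop cools quickly on a room-temperature coverslip, and neither 37 °C hybridisation nor the 42 °C formamide washes should appreciably open fixed duplex telomeres to labelling. Saos-2 cells use alternative lengthening of telomeres, so I do expect some exposed single-stranded G-rich DNA. To distort the count substantially, it would have to form many bright spots lacking TERRA. With TERRA abundant in these cells and often at those same sites, I expect a minor contribution. No-probe coverslips only measure background fluorescence, so I would confirm this with an RNase-treated coverslip.

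I therefore expect your count to be a reasonable estimate of the number of resolvable TERRA foci, without wholesale inflation by telomeric DNA. Very faint foci will be missed and close neighbours may merge, but the protocol is suitable as planned.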